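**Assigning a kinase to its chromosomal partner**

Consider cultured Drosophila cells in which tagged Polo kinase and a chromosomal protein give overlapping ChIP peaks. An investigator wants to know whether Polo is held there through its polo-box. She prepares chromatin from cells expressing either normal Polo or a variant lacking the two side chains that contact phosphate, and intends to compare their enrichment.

ChIP enrichment arises from any binding that lasts long enough to be crosslinked, including weakened docking. Removing the phosphate pincer leaves the peptide-binding cleft intact. Yeast Cdc5 altered this way retains half or more of its cohesin-site signal, whereas cleft alleles such as W517F/V518A/L530A retain almost none. Therefore, align the proteins, build the corresponding Polo cleft mutant, and compare both variants at matched expression. Calculate retention from ChIP/input as (mutant − untagged)/(wild type − untagged). Pincer mutations may suffice in flies, but check this before attributing leftover signal to another pathway.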